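Dear colleague,

It is easy to watch a simulated neural network fail after its connections are shuffled and decide that learned wiring was everything. But shuffling also mismatches inhibition to each neuron's input, probably unsettling activity. A random network with the right overall balance can perform almost as well as the trained one.

Immunologists face something similar when they restore a sugar to plug a gap in HIV's coat. Antibodies that stop working are assigned to the gap, though the mutation also blocks those binding beside it. Each manipulation has a second casualty. Now to your project.

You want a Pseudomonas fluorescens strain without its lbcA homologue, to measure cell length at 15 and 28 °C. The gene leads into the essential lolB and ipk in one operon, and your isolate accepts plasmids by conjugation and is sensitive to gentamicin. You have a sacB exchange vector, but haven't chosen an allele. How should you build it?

Whatever you cut out may serve two purposes, and losing both would exaggerate the need for one. Your protein stands where the wiring and the gap stood, while expression of lolB and ipk is the possible second casualty. You might get no mutants and mistake the gene for essential.

Even an in-frame deletion carries this risk. In P. aeruginosa it fails at lbcA, while an aacC1 gentamicin cassette works only when facing downstream, probably because its promoter supplies the neighbours. That explanation is untested, and I am inferring that your species behaves alike. Still, start with aacC1 facing downstream, carrying its promoter and no terminator. Preserve lolB's translation start signals, counterselect with gentamicin present, and check that vector and target are gone. Then resist the urge to tidy the cassette away.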